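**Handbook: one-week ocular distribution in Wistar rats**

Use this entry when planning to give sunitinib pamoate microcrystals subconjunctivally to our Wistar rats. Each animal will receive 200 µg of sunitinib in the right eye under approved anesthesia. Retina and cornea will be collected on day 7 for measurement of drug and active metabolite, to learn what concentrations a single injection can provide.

1. **Set the volume at 5 µL.** This is the most important choice. A 100 µL bleb covers more sclera, yet gives about a twentieth of the retinal level and a third of the corneal level at one week.

2. **Choose crystals with 50% drug loading.** At 80 mg/mL solids, the full dose fits. Particles loaded at 7% would take about seven times the volume.

3. **Suspend immediately before dosing.** Use saline with 0.04% polysorbate 80 and 0.5% methylcellulose. Within a day, polysorbate can dissolve crystals or leave them uneven in size.

4. **Check delivery through a 27-gauge needle.** If the suspension clogs or doses erratically, dilute only until it runs reliably, since heavy dilution gives up the benefit.

5. **Inject the whole dose.** Go posteriorly when the retina is the priority and anteriorly for the cornea. These placements work, though they are not proven better than others.

6. **Swab and assay any escaping fluid.** Substantial drug shows leakage and calls for better sealing or less volume. A clean swab argues against immediate leakage but cannot establish clearance through vessels.

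7. **Collect tissues on day 7.** Sum the drug and its active metabolite, since both contribute active material.

**Is this sure to work?** For raising one-week levels of this formulation in albino rats, the advantage over a large bleb is established, and you should expect it. It holds whether large blebs leak backward or lose drug to conjunctival vessels and lymphatics, which is still an open question. It does not guarantee better efficacy, total exposure or tolerability, and 5 µL is not a proven optimum. If you change the drug, time point or type of eye, compare small and usual volumes in several animals each, with equal delivered drug and excipient masses. For the Wistar work covered here, use 5 µL.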